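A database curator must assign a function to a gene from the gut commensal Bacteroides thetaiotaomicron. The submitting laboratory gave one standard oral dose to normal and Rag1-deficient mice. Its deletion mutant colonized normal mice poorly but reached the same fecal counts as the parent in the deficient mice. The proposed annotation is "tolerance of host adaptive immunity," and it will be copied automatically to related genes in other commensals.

**Should the curator approve the annotation?**

She should wait, recording only that no difference was detected in deficient mice at that dose. A permissive host may let a weak colonizer catch up, concealing a defect that a tenfold smaller inoculum would expose. This effect is sparsely documented, so it needs checking in this organism.

**What should she request?**

She should chiefly request both strains in deficient mice at the standard dose and at least one tenfold dilution. Any separation where the parent colonizes reliably needs confirmation in about ten fresh mice per group, including a complemented mutant. All doses should be reported. Measuring immunity's share also requires both hosts at matching doses, with a strain-by-host interaction test on log10 counts at each.

**Which outcome supports which annotation?**

A persistent gap supports "colonization factor acting independently of adaptive immunity," although a second, immune role remains possible. The proposed label becomes credible if the strains stay equivalent near the parent's colonization threshold, and early and late samples show the defect in normal mice arising with adaptive responses.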